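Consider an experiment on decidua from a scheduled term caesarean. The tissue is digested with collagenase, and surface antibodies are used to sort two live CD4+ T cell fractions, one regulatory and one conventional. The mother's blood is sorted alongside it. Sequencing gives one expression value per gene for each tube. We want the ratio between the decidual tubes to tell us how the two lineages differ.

Most CD4+ cells in this tissue have an effector phenotype, so markers can reflect activation as well as lineage.

Let a fraction f of Tregs express CD127, with mean gene expression A, while the others average B. The true mean is fA + (1 − f)B. A CD127-low gate returns B, an error of f(B − A). In blood f is small, so CD25/CD127 gating stands. In decidua it may be appreciable, so we need another discriminator. CD26 is low on Tregs and present on most conventional cells, giving the gate CD25-high CD26-low, with CD127 ignored.

The same algebra governs the denominator. PD-1-high FOXP3-negative cells appear, from their transcripts, to be conventional effectors. Omitting them lowers the conventional mean for activation genes and inflates the ratio. Hence we collect CD25-low/intermediate cells whatever their PD-1, leaving a gap beneath the Tregs.

The value of f is poorly established, and laboratories report differing outcomes. Estimate it in fixed aliquots from several donors as the CD127-positive share of FOXP3/Helios double-positive cells, and compare both gates' purity and recovery.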